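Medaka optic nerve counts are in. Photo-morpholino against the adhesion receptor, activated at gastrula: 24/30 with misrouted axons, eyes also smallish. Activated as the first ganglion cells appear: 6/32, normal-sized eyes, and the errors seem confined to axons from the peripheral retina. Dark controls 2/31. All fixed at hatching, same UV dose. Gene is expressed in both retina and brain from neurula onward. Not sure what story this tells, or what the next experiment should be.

My best guess is that late activation leaves enough existing receptor to guide the first axons, so only later-born, peripheral cells are affected. The morpholino only stops new synthesis, so knockdown can lag activation by nearly a day. Alternatively, early knockdown disrupts eye or brain development and misrouting is secondary, as the small eyes might suggest. However, 6/32 is not convincingly above 2/31.

1. Your receptor's lag is unknown, so first activate at gastrula and about 30, 24 and 12 hours before ganglion cell onset, staining for the receptor as axons emerge. Use the latest time that depletes it while sparing eye size and ganglion cell numbers. Persistent protein would explain the weak late effect, whereas normal routing despite its loss favours an early role.
2. Trace central and peripheral axons separately with DiI and DiO, scoring blind with UV-only controls. Aim for about 100 each in the retimed, late and dark groups.
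3. Then transplant labelled knockdown cells into wild-type retinas, and vice versa, to test whether ganglion cells themselves need the receptor.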